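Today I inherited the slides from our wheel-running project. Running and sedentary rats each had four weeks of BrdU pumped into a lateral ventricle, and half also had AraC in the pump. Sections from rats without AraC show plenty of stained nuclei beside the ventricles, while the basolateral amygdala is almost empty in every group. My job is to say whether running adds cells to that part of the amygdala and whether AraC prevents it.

These nuclei became labeled because BrdU left the cerebrospinal fluid and met cells making DNA. Both infused drugs seem to act mostly near the ventricles, even after weeks, so my empty sections may simply mark tissue that was never exposed. The support for this is qualitative and gives no distance cutoff, so I must test my region directly.

More counting cannot answer either question. I need a new cohort with only AraC or vehicle in the pumps. Every rat will get daily intraperitoneal BrdU throughout, at the lowest dose in the usual 50–200 mg/kg range that labels dependably without slowing growth. Injections miss some divisions, so the counts will be relative.

Before adding wheels, I will compute 1 − (mean AraC count ÷ mean vehicle count) in the basolateral amygdala and a periventricular nucleus. Suppression in both lets me continue, and suppression in neither sends me back to delivery and dose. Periventricular suppression alone means AraC probably misses my progenitors, and I would have to validate local infusion.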